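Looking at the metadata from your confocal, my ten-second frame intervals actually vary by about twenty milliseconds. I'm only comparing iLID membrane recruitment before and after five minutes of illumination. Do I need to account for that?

No, you can ignore it. Twenty milliseconds is 0.2 percent of your frame interval, and that much jitter is normal. iLID recruits over seconds and reverses over tens of seconds, so by five minutes it should be at a plateau where such a small shift makes no measurable difference.

Use the nominal ten-second spacing, and compare the average of a few baseline frames with the average of the last few taken while illumination is still running.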